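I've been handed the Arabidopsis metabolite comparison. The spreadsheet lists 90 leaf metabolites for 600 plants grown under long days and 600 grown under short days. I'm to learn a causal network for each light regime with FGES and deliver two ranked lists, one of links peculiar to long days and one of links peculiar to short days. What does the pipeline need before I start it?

My first thought is whether the two lists need different resampling. That question comes up when one dataset outnumbers the other. Cutting the bigger one down then buys no AUROC for its own unique edges, though it ties or helps for the smaller one's.

But I have 600 plants on each side. There is nothing to cut down, and neither regime gets extra detection power from its head count. One ordinary bootstrap will serve both lists.

I'll draw 600 plants with replacement from each regime, fit FGES with identical settings, and repeat a few hundred times. Each link gets the share of long-day graphs containing it minus the share of short-day graphs containing it. That gives me a graded ranking, which one fitted graph per regime wouldn't. The leaders will still be candidates, since a weak link common to both regimes can turn up on just one side by chance.

I'll run that once, reading long-day candidates from the positive end and short-day candidates from the negative end.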